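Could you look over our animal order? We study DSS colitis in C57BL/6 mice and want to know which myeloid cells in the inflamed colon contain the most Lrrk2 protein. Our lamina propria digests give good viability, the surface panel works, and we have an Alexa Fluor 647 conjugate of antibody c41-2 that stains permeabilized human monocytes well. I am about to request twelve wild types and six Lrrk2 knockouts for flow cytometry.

Add BAC transgenics overexpressing unmutated mouse Lrrk2 from its own promoter (JAX 012466), and make them your measurement group. In culture, mouse macrophages hold roughly a fifth of the human amount, so your wild types may look like knockouts whichever clone you use. Transgenic macrophages reach approximately human levels.

For each population, subtract the median fluorescence of knockouts stained in parallel from the transgenic median, and report the result as overexpression. Evidence is limited and may not extend to colon, so pilot first, including nontransgenic littermates to see whether native protein is detectable.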